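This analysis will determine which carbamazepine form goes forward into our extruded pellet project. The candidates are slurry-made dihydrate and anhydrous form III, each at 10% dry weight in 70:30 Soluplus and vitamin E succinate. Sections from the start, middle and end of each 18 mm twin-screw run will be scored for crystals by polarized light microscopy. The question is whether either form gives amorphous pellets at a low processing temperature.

Crystal scores arise from whatever drug the melt fails to take up, so they reflect feeding order as well as solid form. Dihydrate kneaded into a ready melt loses its crystallinity at 60 °C, while form III persists in traces at 140 °C. Working experience, though no matched comparison, indicates that premixing erases this difference. We will therefore melt the excipients at 140 °C, cool toward 60 °C within torque limits, and introduce each candidate separately, directly before a 90° kneading element at 200 rpm. Only runs fed this way will count toward rejecting the dihydrate.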